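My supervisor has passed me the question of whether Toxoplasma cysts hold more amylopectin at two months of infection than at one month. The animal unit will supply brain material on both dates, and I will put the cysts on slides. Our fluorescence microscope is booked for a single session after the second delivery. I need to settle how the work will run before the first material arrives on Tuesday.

Amylopectin granules are insoluble in water, so my early slides do not need alcohol to stop their contents from dissolving. That removes my reason for fixing and parking them in methanol at −20 °C. Doing so would actually weaken the periodic acid–Schiff fluorescence. I might still see which age was brighter, but both would slide toward the low intensity bins.

On Tuesday, then, the slides get 30 minutes in 4% paraformaldehyde made in phosphate-buffered saline, followed by storage in that saline at 4 °C. The second delivery gets exactly the same treatment. After staining both sets together, I will photograph roughly 30 randomly chosen cysts from each at one unsaturated exposure and compare the fractions of their pixels in fixed brightness bins.

The case against methanol is qualitative, and it does not separate fixation from storage, so I will avoid it at both stages. I also cannot assume that a month in buffer is harmless. I will ask for a brief extra microscope slot and compare freshly stained Tuesday slides with their stored counterparts under identical settings.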